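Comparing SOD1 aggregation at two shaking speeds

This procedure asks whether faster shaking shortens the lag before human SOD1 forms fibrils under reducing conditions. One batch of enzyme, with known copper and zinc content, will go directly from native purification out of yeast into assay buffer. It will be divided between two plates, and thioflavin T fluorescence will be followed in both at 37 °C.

A hasty SOD1 comparison can credit the tested variable with a difference introduced during preparation. That risk arises when one sample has been stripped with acidic EDTA and reloaded with zinc and copper, which removes most free cysteine labeling. Here both plates receive the same protein straight from purification, so the ordinary comparison is sound.

1. Prepare one mixture of protein, fresh reductant and dye, so that both plates start with the same metal occupancy and thiol state.
2. Dispense equal volumes into replicate wells and seal them, because volume affects mixing and evaporation changes concentration.
3. Include wells without protein on each plate, so that dye background can be subtracted.
4. Start both plates together, with matching temperature, orbit and reading intervals, so that speed is the only intended difference.
5. Apply one definition of lag time to every curve and report the spread, because nucleation varies between wells.
6. Compare the lag times directly. Since the samples share their whole history, attribute a reproducible difference to shaking speed.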